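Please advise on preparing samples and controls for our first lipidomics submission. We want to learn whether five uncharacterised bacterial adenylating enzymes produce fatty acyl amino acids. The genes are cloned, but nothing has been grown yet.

I'd submit supplemented lysate reactions and whole-culture extracts from three independent colonies per enzyme, because active adenylating enzymes can make nothing detectable in living E. coli. Ask the facility first about solvents and Triton, and pilot one extract if you can.

1. Include empty vector in triplicate, uninoculated medium, an extraction blank and, if available, a known producer. Save catalytic mutants for confirming hits.
2. Assuming T7 constructs in E. coli, grow 10 mL cultures to an OD600 of 0.6, then induce with 0.2 mM IPTG overnight at 20°C. M9 with glycerol and casamino acids gives less background than LB.
3. Record final densities and check soluble expression by SDS-PAGE. Freeze spare culture at −80°C.
4. As a starting point, make 200 µL reactions containing 100 µL lysate (1.5 mg/mL protein), 50 mM Tris pH 8, 5 mM ATP, 10 mM MgCl₂, 1 mM amino acids and 10 mM fatty acid, presonicated with Triton X-100 (0.05% final). Test palmitate and any expected hydroxy acid separately, since hydroxy acids can give much weaker signals. Include no-ATP controls. After an hour at 30°C, extract by Bligh–Dyer.
5. Add an internal standard, ideally a deuterated acyl amino acid, to 5 mL of culture. Acidify to pH 2 to 3 and extract twice with equal volumes of ethyl acetate. Basic head groups such as lysine extract poorly, so also extract a pellet with methanol.
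6. Dry under nitrogen and store at −80°C. Use glass with PTFE-lined caps, avoiding detergent residues.
7. Request reversed-phase, high-resolution LC-MS/MS in both polarities, with randomised order and a pooled quality control. Supply predicted masses, because lipid libraries miss many of these compounds.

Look for products sharing an amino acid fragment, enriched over empty vector. If a soluble enzyme yields nothing, check whether it needs a partner carrier protein or transferase. Feeding cultures fatty acids may not help, because E. coli converts them to acyl-CoA.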